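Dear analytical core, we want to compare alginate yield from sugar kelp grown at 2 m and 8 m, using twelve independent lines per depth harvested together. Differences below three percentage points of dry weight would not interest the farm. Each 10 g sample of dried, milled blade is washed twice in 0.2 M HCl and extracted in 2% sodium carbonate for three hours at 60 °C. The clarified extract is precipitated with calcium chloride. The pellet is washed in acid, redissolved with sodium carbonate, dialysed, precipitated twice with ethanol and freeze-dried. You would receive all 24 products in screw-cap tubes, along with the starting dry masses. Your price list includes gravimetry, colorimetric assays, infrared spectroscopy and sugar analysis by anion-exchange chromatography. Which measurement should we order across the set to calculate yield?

Yield is alginate mass over starting dry mass, so weighing is the obvious choice. A balance counts everything in the tube, though, and I need to consider whether anything besides alginate could survive this preparation and vary with depth.

Mannitol and laminarin could well differ with light, but the acid washes remove much of both, calcium does not precipitate them, and dialysis clears remaining mannitol. Fucoidan and protein could accompany a crude ethanol precipitate, but here they would also have to persist through calcium precipitation and acid washing. Cellulose leaves at clarification. Carbonate and other free salts dialyse away, while the acid wash and redissolution put every product into the same sodium form. Some phenolics may remain, but the farm's threshold is 0.3 g per 10 g sample. At an assumed typical yield of 25%, that is 12% of the product, far more than I would expect residual impurities to differ by after this cleanup.

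Water also registers as mass, and freeze-dried alginate is hygroscopic, so uneven drying is worth preventing. Handling losses will add scatter, but both depths get the same procedure with twelve independent lines each, and no assay of the final product could recover those losses anyway.

Would another method do better? Uronic acid colour responses depend on the ratio of mannuronate to guluronate, so a change in composition could mimic a change in amount. Chromatography needs hydrolysis, which releases and destroys those sugars unequally. Infrared mainly tells me about identity and composition. All would add uncertainty to a quantity I can weigh directly.

I am confident in ordering gravimetry alone for all 24. I would have each whole product dried to constant mass under vacuum in a tared vessel, then report that mass as percent sodium alginate yield on starting dry weight.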